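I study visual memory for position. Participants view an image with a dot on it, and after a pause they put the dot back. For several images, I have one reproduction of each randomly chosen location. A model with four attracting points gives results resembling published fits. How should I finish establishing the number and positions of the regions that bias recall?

Agreement with other four-point fits cannot establish a number that they all assumed. Such models can undercount regions as well as misplace them, and shifting the points to corners retains the assumption. If you cannot collect more data, say that four was imposed and may be too few.

Otherwise, use serial reproduction, which amplifies biases too faint to map from single responses. Begin with around 500 uniform locations per image. Display each for one second, wait another second, and collect the answer with the image randomly displaced. That answer becomes another participant's stimulus. Allow about 20 handovers, adding more if the distribution keeps drifting.

Estimate the final density using Gaussian widths of 0.025 of image size for shapes or 0.04 for scenes. You should anticipate regions of differing strength and elongation near edges and vertices. Accept only peaks that recur in both halves of the chains and under different smoothing, and test whether adjacent errors point together before calling them attractors.

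Publish the map with its exposure and bandwidth, since any count depends on both.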